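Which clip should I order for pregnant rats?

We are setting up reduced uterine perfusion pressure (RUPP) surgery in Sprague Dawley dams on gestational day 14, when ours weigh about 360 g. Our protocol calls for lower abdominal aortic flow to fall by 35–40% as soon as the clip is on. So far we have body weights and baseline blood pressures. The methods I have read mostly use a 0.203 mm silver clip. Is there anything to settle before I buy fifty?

Best answer: Change the gap to about 0.43 mm (0.017 inch). The customary clip almost closes the aorta. Even at 0.23 mm, expect to lose roughly 85% of distal flow immediately, and 0.203 mm will be at least as severe. The familiar "40% reduction in perfusion" does not describe aortic flow at placement. Pressure is a different quantity, and tissue flow days later has probably benefited from compensation.

The 0.43 mm figure rests on limited, older calibration, so get 0.38 and 0.48 mm spacers too and check before ordering in bulk. In pilot dams, put a transit-time flow probe below the clip site, between the renal arteries and the iliac bifurcation. Keep anesthesia steady while recording for ten minutes before clipping and five afterward. Each dam's percentage reduction is 100 × (1 − flow after / flow before). Go slightly wider if it exceeds 40% and slightly narrower if it falls below 35%, since flow responds nonlinearly.

Afterward, check hindlimb function, fetal survival and blood pressure. Your wider clip may not produce conventional RUPP hypertension.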